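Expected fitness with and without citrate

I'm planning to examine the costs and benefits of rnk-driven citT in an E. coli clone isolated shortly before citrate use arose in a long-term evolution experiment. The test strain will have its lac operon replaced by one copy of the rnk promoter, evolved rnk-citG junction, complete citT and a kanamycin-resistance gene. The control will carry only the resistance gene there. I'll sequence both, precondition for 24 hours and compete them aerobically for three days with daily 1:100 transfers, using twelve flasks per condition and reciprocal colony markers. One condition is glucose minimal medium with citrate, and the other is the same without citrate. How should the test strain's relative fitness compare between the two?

CitT imports citrate in exchange for dicarboxylates such as succinate. It is normally silent in oxygen, but the rnk promoter allows aerobic expression. One copy gives only weak citrate use, since strong growth requires more expression and efficient recapture of exported succinate. Without citrate, the transporter offers no food in return for its cost.

Could placing the module at lac misrepresent its effect? You retain the natural promoter and junction, and the original duplication also created just one rnk-driven copy. The lac and cit loci lie only about 0.3 Mb apart on the same chromosome arm, so their gene dosage is similar. Local context might shift expression modestly, but both media test the same construct, and reversing the comparison would take something like silencing or heavy overexpression. Neither is likely. Both strains also share the lac deletion and resistance gene.

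Expect higher relative fitness with citrate, probably a small advantage of roughly one to a few percent. Without citrate, expect fitness near 1 or slightly below.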